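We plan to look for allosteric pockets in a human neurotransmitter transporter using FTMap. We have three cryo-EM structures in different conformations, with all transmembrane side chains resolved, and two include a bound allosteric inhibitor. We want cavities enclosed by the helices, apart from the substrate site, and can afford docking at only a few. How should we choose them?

Most people would worry about false cavities left by missing side chains, but yours are resolved. I would think harder about the selection step, where it is tempting to borrow a passing score from a different kind of target. Such scores reflect the examples used to set them, and can consistently exclude real cases of another kind.

Drug-site mapping with light-activated analogues has this trouble. Sites are accepted only if excess drug prevents labelling, but real sites for weak, greasy drugs can fail, possibly because the analogue binds more tightly.

Your equivalent is FTMap's requirement for 16 probe clusters, derived from soluble proteins. It does not carry over to GPCRs, where even intrahelical and intracellular allosteric pockets bind potent ligands at 7 to 13 clusters. Competition from other sites for probes is probably part of the reason. Your substrate site could compete similarly, so I suspect you would discard useful pockets, though that needs checking in a transporter.

Remove the ligands and run both FTMap and FTSite. Keep pockets that either program places in its top three in any structure, summing adjacent hot spots in a shared cavity before rejecting them. Then check that a retained hot spot lies within 5 Å of the known inhibitor's position. If none does, widen the rank limit before docking.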